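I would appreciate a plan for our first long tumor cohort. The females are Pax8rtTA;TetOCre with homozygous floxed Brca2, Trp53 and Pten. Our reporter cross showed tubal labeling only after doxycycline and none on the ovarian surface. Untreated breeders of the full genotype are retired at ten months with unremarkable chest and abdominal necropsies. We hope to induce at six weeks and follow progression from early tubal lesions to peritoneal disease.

The deciding detail is your allele combination, which leaves the RB family genes intact. This driver can recombine in thymic epithelium without doxycycline, and that becomes lethal when RB family inactivation makes the epithelium proliferate until breathing fails. Deleting Brca2, Trp53 and Pten is not expected to cause that overgrowth, and your retired breeders fit that expectation. Go ahead with a standard time course.

1. Confirm both transgenes and all three floxed alleles in each female.
2. Randomize age-matched animals to doxycycline or plain water, spreading litters across groups. Include Cre-negative littermates on doxycycline to control for the drug itself.
3. At six weeks of age, give 2 mg/mL doxycycline in the drinking water for two weeks. Protect the bottles from light, replace the solution regularly, and check that the mice are drinking.
4. Shortly after induction, collect oviducts from a few treated and untreated animals. Confirm recombination at each locus by PCR, since floxed alleles can differ in efficiency from a reporter.
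5. Assign collection dates in advance, for example one, two, four and six months after induction. Base group sizes on the precision you need for lesion frequency.
6. Record weight, body condition and abdominal swelling weekly, and more often once signs appear. Humane endpoints take priority over scheduled dates.
7. Perform your normal complete necropsy. Fix the oviducts, ovaries, uterus, kidneys, omentum, peritoneum and anything that looks abnormal.
8. Section the oviducts serially, and have a blinded reader score early lesions, invasion and spread. Use PAX8 and Ki-67 staining to support the histology.
9. Report the fraction of mice at each disease stage for each date, accounting for every animal removed early.

You have no reason here to replace the driver or shorten the experiment. Let the progress of the tubal tumors set your final endpoint.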